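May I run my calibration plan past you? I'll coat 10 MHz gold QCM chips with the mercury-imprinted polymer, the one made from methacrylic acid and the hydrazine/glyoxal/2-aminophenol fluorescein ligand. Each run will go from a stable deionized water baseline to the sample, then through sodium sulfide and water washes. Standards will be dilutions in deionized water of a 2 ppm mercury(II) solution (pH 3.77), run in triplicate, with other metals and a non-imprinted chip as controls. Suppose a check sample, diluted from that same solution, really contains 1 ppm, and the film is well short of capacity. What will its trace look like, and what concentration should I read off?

You should see the frequency fall from the water baseline and level off at the same shift as your 1 ppm standard, so you should read about 1 ppm, within the scatter of your triplicates.

Walking through the run, mercury binds at the imprinted sites and adds mass, so the frequency drops fairly quickly at first and then more slowly as uptake settles. With the film well short of capacity, the shift should be roughly half that of the 2 ppm solution if the response is linear. I can't give it in hertz beforehand, because that depends on your coating. Sulfide then strips the mercury, probably with an excursion of its own as the liquid changes, and the water wash should bring the trace back close to baseline.

The thing I pause over is the acidity. A twofold dilution of a pH 3.77 solution will be at roughly pH 4.1, and a methacrylic acid polymer can change its protonation and water content on moving there from deionized water. Could some of the shift come from that? It could, but to give you the wrong concentration, it would have to differ between the check sample and the standards. Here they come from the same solution and the same diluent, so the 1 ppm check has the same pH and ionic strength as the 1 ppm standard. Whatever the acid contributes is already in the calibration curve at that point, and it doesn't move your reading. Your non-imprinted chip will also give an idea of how much of the response is nonspecific.

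So I'd run it as planned. Take the shift from the preceding water baseline to the sample plateau, use the same contact time for every run, and read it against the standards on that chip. It should come back at about 1 ppm.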